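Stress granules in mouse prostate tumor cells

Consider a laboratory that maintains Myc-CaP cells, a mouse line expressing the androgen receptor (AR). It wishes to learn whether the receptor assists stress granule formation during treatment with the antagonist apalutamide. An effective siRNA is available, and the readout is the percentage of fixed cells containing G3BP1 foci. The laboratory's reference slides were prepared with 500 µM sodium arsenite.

A quick comparison under the reference conditions could wrongly dismiss the receptor. Above roughly 100 µM arsenite, AR depletion ceases to matter, probably because intense stress bypasses supporting factors. Its role emerges when an antagonist sensitizes cells to a dose, typically near 20 µM, that is otherwise too weak to induce granules.

Calibration must therefore include the antagonist. Control-siRNA cultures receive apalutamide or vehicle for one day, then 0, 10, 20, 50 or 100 µM arsenite for 60 minutes. The working dose is the smallest that yields distinct granules in combination while each single treatment remains at background.

Depleted and control cultures are then given this combination and fixed after 30, 60 and 75 minutes. A shortfall at the earlier times that fades by the last signifies a delay, and does not show that AR is indispensable. One late sample would miss it.

These settings rest on one human line and one siRNA. In mouse cells, confirm that sensitization occurs, match sampling to the controls' kinetics, and reproduce any delay with an unrelated AR siRNA.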